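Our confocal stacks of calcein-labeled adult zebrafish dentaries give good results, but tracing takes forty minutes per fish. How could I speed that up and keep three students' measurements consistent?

I would replace tracing with a Fiji macro that segments the label, leaving the students to place landmarks and check the result. With good stacks, five to ten minutes of hands-on time per fish is a reasonable target.

Have them mark the symphysis and one unambiguous posterior landmark to define the region. The macro can then subtract background with a rolling ball wider than the labeled structure, apply a median filter of 1 to 2 pixels, threshold, remove small objects, and save measurements with an outline overlay. Try Otsu thresholding first, and fix the method after testing it on your brightest and dimmest samples. Maximum projections are quickest for length and projected area if mounting is consistent, but stay in 3D for volume or strongly tilted jaws.

If the skin is still on, mask it before thresholding or projecting. Breeding tubercles on the lower jaw of both sexes have dead, keratinized caps that take up calcein and are periodically shed, so a threshold can count them as a varying amount of bone. Have the students set the boundary in each stack using orthogonal views, where tubercles appear as hollow cones at the surface.

If thresholding picks up neighboring bones, train Labkit or ilastik on five to ten varied stacks and give everyone the same classifier. If touching bones still merge, outline every fifth to tenth slice and interpolate in 3D Slicer or Fiji's ROI Manager. Where you only need the distance between two labels, skip segmentation and measure peak separation on perpendicular line profiles at five fixed positions.

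For consistency, write a one-page guide with pictures showing where the dentary ends and which errors merit correction. Have all three students measure the same ten blinded stacks twice, and compare their results with each other and with your existing tracings. Bland-Altman plots will expose systematic offsets, and an absolute-agreement intraclass correlation above 0.9 is a sensible goal, provided disagreements are also well below the effect you expect.

Once you start, code the filenames, give each student a random share of every treatment group, and have about 10% measured by all three to catch drift. Run the slow processing overnight so that their time goes only into review.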